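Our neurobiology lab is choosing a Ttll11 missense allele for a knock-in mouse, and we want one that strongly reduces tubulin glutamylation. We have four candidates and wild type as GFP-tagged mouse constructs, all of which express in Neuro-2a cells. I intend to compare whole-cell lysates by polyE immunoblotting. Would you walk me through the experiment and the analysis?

Begin by finding out which polyE bands in Neuro-2a really are tubulin. In HEK293T, TTLL11 modifies an additional, unidentified protein between α and β, even when its microtubule binding is crippled. Counting that as tubulin could make you reject your best allele, and negative controls cannot subtract a product of the enzyme itself. This rests on qualitative overexpression blots, so your cells need their own check.

1. Add empty vector and the mouse equivalents of E441G, which is catalytically dead, and I594W, which binds microtubules poorly.
2. Separate the lysates on 10% acrylamide (74:1 acrylamide:bis) containing 375 mM Tris, pH 9, and 0.1% SDS. The SDS grade matters, and Sigma L5750 is suitable. Start at 150 V for 80 minutes in 50 mM Tris, 384 mM glycine and 0.1% SDS.
3. Use serial dilutions of wild-type lysate to find a load that responds linearly.
4. Detect with polyE, as GT335 can miss TTLL11 activity. Mark both tubulins with specific antibodies in a second channel, and never assign β by band order.
5. Measure α, β and anything between them separately. Lengthen the run or reduce the load until the boxes no longer overlap.
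6. Inspect the binding control. Its tubulin signal should fall, while a middle band, if present, should remain. A wild-type score calls for rechecking the assignments.
7. Start with β as the readout, but inspect α too. Tyrosinated α is a poor substrate, and VASH2/SVBP coexpression can strengthen its signal.
8. At matched GFP levels, compute (R_allele − R_empty)/(R_wild-type − R_empty), where R is β polyE per total tubulin. Record any middle band on its own.

Selective loss of tubulin signal suggests faulty microtubule recognition, whereas loss of every band suggests a catalytic, folding or expression defect. Test your favourite as purified enzyme on microtubules before committing to mice.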